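Does giving every group the same sensor cancel its effects? Consider mice strongly expressing a slow calcium indicator in the dentate gyrus, a memory region. The indicator raises neuronal excitability and can provoke seizures, so even the control animals may have abnormal brains.

Nor need the effects be equal. A sensor that breaks down heme can leave normal bacteria growing well, yet flip a mutant from having more heme than they do to having less. Both sensors alter their hosts.

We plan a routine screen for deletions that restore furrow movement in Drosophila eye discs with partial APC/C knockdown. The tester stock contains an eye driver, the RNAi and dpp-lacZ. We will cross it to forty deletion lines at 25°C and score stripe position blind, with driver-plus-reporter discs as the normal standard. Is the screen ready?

No group develops without the readout, so its influence would pass for part of the phenotype.

| Part | Mouse | Bacterium | Fly |
|---|---|---|---|
| Tool | Indicator | Heme sensor | dpp-lacZ |
| Process | Firing | Heme balance | Furrow advance |
| False comfort | Normal early checks | Normal growth | Normal controls |

The pattern is shared, though the mechanisms need not be. In this knockdown, dpp-lacZ can change faltering progression into apparent failure to initiate. The screen could then miss deletions that aid movement, and recover ones that merely counter the reporter chromosome.

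Before screening, collect four genotypes at 25°C: driver alone, plus reporter, plus RNAi, and plus both. Record the fraction of discs with a furrow and the Elav-positive share of the eye field. If the reporter changes the knockdown's effect, rebuild the tester without it, score by Elav, and assess Dpp activity in the hits by phospho-Mad staining.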